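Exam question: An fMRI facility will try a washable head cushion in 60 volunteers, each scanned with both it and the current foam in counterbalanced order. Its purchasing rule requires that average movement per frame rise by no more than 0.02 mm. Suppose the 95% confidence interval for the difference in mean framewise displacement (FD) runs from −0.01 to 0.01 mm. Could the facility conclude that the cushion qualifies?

Model answer: Two conditions are being compared through the average of a fluctuating trace. That misleads when the conclusion depends on properties that averaging discards. In connectivity research, for example, groups with equal mean FD may differ in spikiness, spectrum or autocorrelation, so motion remains a possible confound.

The purchasing rule, however, concerns average displacement itself. No brain measurement is being interpreted, and mean FD is exactly the quantity specified.

The ordinary paired analysis therefore suffices. Calculate each volunteer's difference in mean FD, and compare the upper confidence limit with the margin. Since 0.01 mm is below 0.02 mm, the cushion qualifies, and the facility can report similar average displacement.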